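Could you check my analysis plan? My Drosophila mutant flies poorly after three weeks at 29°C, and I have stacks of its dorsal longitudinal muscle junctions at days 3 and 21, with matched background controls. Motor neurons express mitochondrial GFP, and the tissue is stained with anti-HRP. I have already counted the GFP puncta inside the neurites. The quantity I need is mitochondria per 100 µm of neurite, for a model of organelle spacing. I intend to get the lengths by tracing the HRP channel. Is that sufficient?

Yes, trace the HRP channel and use those lengths as planned. HRP length becomes misleading when it stands in for synaptic health, because an aging arbor can persist or grow while its boutons lose Synapsin and dPak. Your model needs the physical length of neurite along which mitochondria are spread. A membrane label measures exactly that, so you need no additional stains.

Use the same region of the same fiber and the same stack depth in every animal. Trace in three dimensions with the genotypes concealed, and make sure the puncta you counted lie within the branches you traced. Then calculate 100 × mitochondria / length in µm for each fly.

Compare mutant and background with a two-sided test of the genotype-by-age interaction, treating the fly as the replicate. Report counts and lengths alongside the ratio, so that readers can see whether any wider spacing comes from fewer mitochondria or more neurite. The ratios can then go straight into your model.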